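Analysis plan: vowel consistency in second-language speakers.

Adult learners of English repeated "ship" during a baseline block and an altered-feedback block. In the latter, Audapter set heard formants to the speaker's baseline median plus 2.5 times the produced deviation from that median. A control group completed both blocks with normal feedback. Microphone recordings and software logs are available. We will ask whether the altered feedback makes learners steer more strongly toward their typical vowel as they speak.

Conditions will be analyzed as programmed. Gains below 1 need calibration against output audio because processing errors can dominate the tiny deviations meant to remain. Our gain of 2.5 enlarges deviations, making those errors comparatively minor, so the standard comparison applies.

For each trial, we will convert F1 and F2 to cents from the window's baseline medians and calculate Euclidean distance. Centering will be the distance at 5–30% of the vowel minus that at 40–60%. We will compare speakers' changes from baseline between groups and report a confidence interval.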